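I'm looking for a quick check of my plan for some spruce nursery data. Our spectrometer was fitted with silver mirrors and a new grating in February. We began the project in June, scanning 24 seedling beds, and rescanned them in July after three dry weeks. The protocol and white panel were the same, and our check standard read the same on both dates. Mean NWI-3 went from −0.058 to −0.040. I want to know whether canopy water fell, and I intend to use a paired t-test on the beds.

Your paired test is appropriate. A refit matters when the readings being compared fall on opposite sides of it, since different mirrors or gratings can leave an offset at 970 nm that a white panel does not remove. Yours was finished in February, before any of these data were collected. June and July used the same optics, and the check standard was stable, so no cross-calibration is needed.

Take one mean index per bed for each date and subtract June from July. Look over the 24 differences for outliers or strong skew. Divide their mean by its standard error, which is their standard deviation divided by √24, and compare the result with a t distribution on 23 degrees of freedom. Give the mean change with its 95% confidence interval.

Your index rose by 0.018, and less negative values correspond to less canopy water. Provided the interval lies above zero, you can report that the index indicates a decline in canopy water between the two dates.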